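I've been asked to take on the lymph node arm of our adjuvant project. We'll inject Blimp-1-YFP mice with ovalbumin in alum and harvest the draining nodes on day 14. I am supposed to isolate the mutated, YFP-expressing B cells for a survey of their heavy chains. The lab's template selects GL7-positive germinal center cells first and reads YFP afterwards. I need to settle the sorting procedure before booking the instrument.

I should select on GL7 and YFP brightness together, and check those gates in a small run before relying on them. In Prdm1-GFP spleens ten days after primary sheep red cell immunization, a GL7 requirement misses bright cells that are as mutated as germinal center cells. Removing the requirement altogether brings in dim, GL7-negative cells that are mostly unmutated. Using both signals is workable there, though no improvement in yield or purity has been shown. My reporter, tissue, antigen and day all differ, which is why I need the check.

1. I'll take B220-positive, IgD-low, CD95-positive cells at any GL7 level. I won't use zone gates or reject cells merely for having CD138, as both can remove cells I'm after.
2. On a plot of GL7 against YFP, I'll place the detection line using wild-type germinal center cells and divide the positives into dim and bright.
3. My provisional keepers are GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. My provisional rejects are GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. GL7-low dim cells stay separate.
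4. I'll count every fraction and index-sort a few dozen cells across all of them, rejects and GL7-low dim included. Each goes directly into 10 μl of capture buffer for reverse transcription and PCR, since feeder cloning would probably lose most of them.
5. I'll keep in-frame heavy-chain variable sequences without premature stops and assess bases scoring at least 30. Percent mutation is 100 times germline mismatches over bases assessed. Follicular B cells give my background, and YFP-negative germinal center cells my mutated reference.
6. If unmutated cells turn up in the GL7-low bright fraction, I'll first try tightening its plasma cell boundary with the recorded B220, CD95 and CD138 values.

I'll book the small run first, and fix the survey's gates once I know which fractions are mutated in these nodes.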